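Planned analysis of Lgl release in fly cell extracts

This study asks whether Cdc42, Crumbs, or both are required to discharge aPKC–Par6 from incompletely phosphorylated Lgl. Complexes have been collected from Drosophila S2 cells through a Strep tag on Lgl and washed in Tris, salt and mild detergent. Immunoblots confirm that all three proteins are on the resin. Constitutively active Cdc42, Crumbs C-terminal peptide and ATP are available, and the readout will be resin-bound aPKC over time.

The primary comparison will use ADP-loaded complexes. Isolation can empty the kinase's nucleotide pocket, so adding ATP directly could bypass slow ADP departure and make both regulators appear redundant.

1. Equilibrate the resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Reserve half unloaded and give the rest 10 µM ADP. Extend loading until ATP-only release reaches its minimum, and leave the ADP in.
2. Add buffer, 1.4 µM Cdc42 with 100 µM GTPγS, 100 µM Crumbs peptide, or both regulators, each with and without 100 µM ATP. Match the ADP-to-ATP ratio across loaded reactions receiving ATP.
3. Sample over 15 minutes at 16 °C. Normalize aPKC to Lgl and time zero, and fit F(t) = P + (1 − P)exp(−kt), with k the release rate constant and P the resistant fraction.

Regulation will be supported if loading curbs ATP-driven release and the regulators recover it. Bead assays only imply nucleotide occupancy, so any claim about exchange will await direct ADP dissociation measurements.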